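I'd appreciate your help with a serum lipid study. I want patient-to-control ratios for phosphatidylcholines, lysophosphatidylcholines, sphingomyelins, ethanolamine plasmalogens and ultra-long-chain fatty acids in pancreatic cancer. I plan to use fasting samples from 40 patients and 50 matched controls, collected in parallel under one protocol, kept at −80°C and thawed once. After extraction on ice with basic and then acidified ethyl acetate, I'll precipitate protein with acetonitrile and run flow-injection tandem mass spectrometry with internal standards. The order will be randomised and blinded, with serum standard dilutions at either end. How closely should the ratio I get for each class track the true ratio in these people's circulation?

Since the target is a ratio, I'm looking for errors that affect patients and controls differently. Losing the same fraction of a lipid from both groups would cancel.

My first thought is that general breakdown in the patient samples could lower many phospholipids together and imitate a disease signature. To create a 30% deficit, though, patient sera would have to lose nearly a third more of their lipid after collection. Parallel collection, one protocol, storage at −80°C and a single thaw leave little opportunity for that. Enzymes do convert some phosphatidylcholine to lysophosphatidylcholine during clotting, but with ordinary, matched processing times I'd expect the difference between groups to be a few percent. A broad decrease caused by weight loss or altered lipoproteins would be real in the circulation, so it belongs in the ratio, whether or not it is specific to cancer.

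Next I wonder about the acidified extraction, because the plasmalogen vinyl ether bond is acid-labile. Exposure is cold and follows a basic extraction, and any loss should be a similar fraction in both groups. It could lower absolute recovery without appreciably moving the ratio.

Finally, flow injection ionises everything together, so lipaemic or jaundiced sera could suppress signals differently, and overlapping species could contribute to a transition. Internal standards experience the same suppression and should remove most of it, while the serum dilutions will show whether the response is linear. Residual background would matter most for the scarce ultra-long-chain fatty acids, where it would tend to pull ratios towards one.

I'd expect your ratios to track the circulating ones well. As rough estimates, I'd allow 5–10% analytical bias for phosphatidylcholines and sphingomyelins, 10–15% for lysophosphatidylcholines and plasmalogens, and 10–20% for ultra-long-chain fatty acids. I'd run the study as planned and read a ratio such as 0.6 as a real difference between these groups.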